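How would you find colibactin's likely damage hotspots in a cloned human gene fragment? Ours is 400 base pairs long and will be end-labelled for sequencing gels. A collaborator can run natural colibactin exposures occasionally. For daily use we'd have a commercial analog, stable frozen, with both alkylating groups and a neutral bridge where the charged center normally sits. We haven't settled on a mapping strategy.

Best answer. Any map made with a substitute records the substitute's choices, and yours differs in a region used for recognition. You might expect the same peaks, only blurrier. But if the missing piece strengthened binding in some places and prevented it in others, peaks and valleys can trade positions.

Colibactin's charged center probably does both, suiting AT-rich minor grooves and fitting badly against guanine. An analog map could miss true hotspots and nominate GC-centered sites that colibactin scarcely touches.

Keeping the alkylating groups doesn't protect against this reversal. It is documented for only one analog, with pH as a confounder, so spend your collaborator's first exposure on finding out about yours. Send matched single-site duplexes covering the native site and single and double GC changes at central, reacting and flanking positions. Test the analog in parallel, at matching pH if feasible, keeping both agents below saturation. Compare their rank orders, then identify reacting bases by heat depurination and piperidine cleavage. Map your gene with the analog only if both agree, rejected sites included. Otherwise, use natural colibactin for the map.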